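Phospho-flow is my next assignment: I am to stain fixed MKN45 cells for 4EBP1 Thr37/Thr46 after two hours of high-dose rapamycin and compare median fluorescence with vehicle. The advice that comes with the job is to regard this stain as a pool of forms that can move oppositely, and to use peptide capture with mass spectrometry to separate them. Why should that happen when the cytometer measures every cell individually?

The pooling happens at the antibody. It binds 4EBP1 carrying one phosphate or two at these sites, and both light up the same channel within each cell. Separating cells does nothing to separate molecules.

In this line, high-dose rapamycin roughly triples the single form and leaves about a quarter of the double. Perhaps double molecules lose one phosphate and swell the single pool, though that is my guess. The median's behaviour depends on how much each form contributes, so I cannot work backwards from it to either one.

Mass does separate them, by about 80 Da. I will grow companion cultures for six passages in light or Lys+8/Arg+10 medium, give them vehicle and drug respectively, and mix their lysates equally by protein. After trypsin digestion and C18 cleanup, I will capture with the Thr37/Thr46 antibody and read each form against its isotope partner by MALDI.

My report will label the fluorescence as pooled, give both ratios, and base the response call on parallel blots of 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total proteins.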